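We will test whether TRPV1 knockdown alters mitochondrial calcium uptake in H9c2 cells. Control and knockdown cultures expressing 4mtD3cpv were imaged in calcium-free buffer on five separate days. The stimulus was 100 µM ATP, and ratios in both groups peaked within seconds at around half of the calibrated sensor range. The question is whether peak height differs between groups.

We will use the existing 4mtD3cpv ratios, subtracting each cell's baseline from its peak. The more sensitive mito-R-GECO1 is needed when a slow ER leak, such as that evoked by resiniferatoxin, barely lifts matrix Ca²⁺ above rest. Here ATP produced large, rapid responses well within the sensor's range in both groups, so that concern does not apply, and a higher-affinity probe could saturate. Background-corrected amplitudes will be averaged by group within each day, and we will report the paired difference across days with its confidence interval.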